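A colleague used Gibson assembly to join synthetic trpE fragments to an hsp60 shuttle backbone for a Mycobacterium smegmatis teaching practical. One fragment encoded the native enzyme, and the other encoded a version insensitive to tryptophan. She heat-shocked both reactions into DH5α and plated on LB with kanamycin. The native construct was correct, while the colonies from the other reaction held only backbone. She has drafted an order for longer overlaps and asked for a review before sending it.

Blaming the overlaps would probably misdiagnose this, since the same ends assembled the native gene. However the DNA is joined, hsp60 drives expression in E. coli, and cells receiving an active, unregulated TrpE may never form colonies. Growing them on LB without the enzyme's partner subunit does not rule that out.

She should hold the order and change the host. After repeating the assembly with thoroughly linearized, purified backbone, she should desalt it into water and deliver it directly to electrocompetent M. smegmatis. Reasonable initial settings are 2.5 kV, 25 µF and 1,000 Ω across 0.2 cm. Yields will be low, so all of the outgrowth belongs on 25 µg/mL kanamycin for three to five days.

Junction PCR will distinguish the construct from chromosomal trpE. She should then digest and sequence PCR products covering promoter and insert, avoiding plasmid rescue into DH5α.

Toxicity has not been demonstrated directly, and this design extends a small evidence base. Splitting one reaction between both hosts would test whether the host is the obstacle.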